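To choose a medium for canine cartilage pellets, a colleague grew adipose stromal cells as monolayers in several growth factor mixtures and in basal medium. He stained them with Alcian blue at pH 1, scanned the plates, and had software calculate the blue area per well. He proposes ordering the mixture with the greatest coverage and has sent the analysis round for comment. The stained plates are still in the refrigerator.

The order should wait until he knows where the blue lies. Induced stromal cells can stain strongly inside while laying down almost nothing, and a scanner counts a sheet of such cells just as it counts cartilage matrix. A mixture that merely produces many blue cells could win. Correcting for cell count would not separate the two signals, and the basal wells cannot cancel cellular staining caused by the growth factors.

I suggested coding the wells and viewing them at 10× and 20×, switching between brightfield and phase contrast. Blue that stops at cell outlines earns nothing, however deep. Blue that extends between and beyond cells counts. Dense clumps stay unresolved unless matrix shows at their edges.

For each mixture, he should take the fraction of fields containing blue matrix and subtract the basal fraction, keeping mixtures with a reproducible gain. This score is unvalidated, and its use for dog cells and media is an extrapolation. Pellets from a favoured and a rejected mixture, examined for safranin O staining and type II collagen, would test it.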